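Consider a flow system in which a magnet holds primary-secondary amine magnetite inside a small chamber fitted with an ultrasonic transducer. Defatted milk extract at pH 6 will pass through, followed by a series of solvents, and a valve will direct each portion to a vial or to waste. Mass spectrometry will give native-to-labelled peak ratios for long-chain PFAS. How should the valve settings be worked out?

Loaded PFAS equals unbound plus washed out plus eluted plus unrecovered. Early-added labels divide likewise, so ratios conceal the split. In tubes, 30 seconds of sonication in plain acetone elutes these compounds, and acetonitrile and methanol also release them. Organic washes therefore cannot be assumed empty, though complete release is unproven.

For this chamber, run spiked milk and a blank, collect everything, and only then add labels. Each portion's yield is its blank-corrected amount divided by (spike × share of extract loaded). Trace large missing or unbound amounts first. Then route sonicated acetone, and any other well-stocked wash or eluate, to vials.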